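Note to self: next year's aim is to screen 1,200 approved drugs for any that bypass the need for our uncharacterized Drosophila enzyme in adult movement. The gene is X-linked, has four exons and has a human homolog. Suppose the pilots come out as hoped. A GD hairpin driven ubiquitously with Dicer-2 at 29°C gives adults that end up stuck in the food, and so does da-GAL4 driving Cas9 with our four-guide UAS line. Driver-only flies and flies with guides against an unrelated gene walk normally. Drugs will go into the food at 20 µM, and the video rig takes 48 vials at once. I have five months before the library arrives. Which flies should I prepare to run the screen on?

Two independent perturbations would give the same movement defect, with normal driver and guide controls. How much is that agreement worth when the symptom is being stuck in food? Almost any weak or uncoordinated fly ends up there, so the reagents need not share an off-target to look alike. Ubiquitous RNAi boosted by Dicer-2 and heat could sicken flies one way, and cutting with four guides could do so another way. Neither control contains those particular targeting sequences.

It is therefore a real risk that flies lacking the enzyme walk normally, leaving nothing for a drug to bypass. I cannot work out the odds from these pilots. An inherited deletion would answer the question directly, because it removes the gene without either reagent being present in the scored animal.

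Crossing the existing guides to germline Cas9 should yield balanced deletions in about three months. Since the gene is X-linked, sons of carrier females can be scored directly.

I will make two independent, sequenced null alleles and let their walking decide whether the screen goes ahead, comparing them with matched controls at the pilot temperatures. If both are impaired and a genomic copy rescues them, I will screen null males. If they move normally, I will shelve this screen. I am confident in that order of work, but not yet that the gene is required.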